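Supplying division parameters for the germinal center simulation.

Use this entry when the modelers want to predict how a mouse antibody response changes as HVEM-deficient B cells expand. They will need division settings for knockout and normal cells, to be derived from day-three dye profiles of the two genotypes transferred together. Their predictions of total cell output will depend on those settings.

1. Assign half the hosts to knockout:reference mixes and half to wild-type-littermate:reference mixes. Wild-type cells beside the knockout can slow enough to create most of the gap, so calling their division normal would distort the simulation.

2. Match reference preparation, allotypes, ratio, dose and immunization, so only the competitor differs.

3. Measure and plot division within all four populations, because a ratio fits either a mutant gain or a neighbor loss.

4. Calculate knockout minus littermate, then reference with knockout minus reference with littermate. These are separate model inputs. Their difference gives only the relative advantage.

5. Attach confidence intervals to all three, using mice as replicates and experiments as blocks, so uncertainty reaches the predictions.

6. Treat selection data from chimeras likewise, because neighbors can carry an affinity-improving mutation unusually often.

7. Take the normal setting from the all-wild-type hosts, where no knockout can depress it. Hand over both changes, labeled as measured under competition at the tested ratio.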